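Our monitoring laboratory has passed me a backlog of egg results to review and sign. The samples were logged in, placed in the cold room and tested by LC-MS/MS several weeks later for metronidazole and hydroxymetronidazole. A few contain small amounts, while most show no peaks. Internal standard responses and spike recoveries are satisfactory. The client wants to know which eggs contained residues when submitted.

Results like these arise in two stages: residues enter the egg from the hen, and then they dwindle while the sample waits in the cold room. The instrument sees only what survives. A month at 4 °C may leave less than half the metronidazole and around a quarter of its metabolite, so a weak positive can become a blank. Good recoveries describe only what happened after spiking.

I will therefore attach storage time and temperature to every result. Positives stand as measured, with a warning that they probably understate the submitted level. Negatives cannot show that the eggs arrived free of residues. I can retest leftovers using solid-phase extraction with concentration and suitably low, validated calibration levels, but another negative would leave the same doubt.

I will request new samples, homogenise and assay them on arrival, and immediately freeze single-use portions at −20 °C for up to a month. Loss rates are not well established, so I will not back-calculate. To learn ours, I can refrigerate replicate portions of a positive egg and divide later results by the initial value.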